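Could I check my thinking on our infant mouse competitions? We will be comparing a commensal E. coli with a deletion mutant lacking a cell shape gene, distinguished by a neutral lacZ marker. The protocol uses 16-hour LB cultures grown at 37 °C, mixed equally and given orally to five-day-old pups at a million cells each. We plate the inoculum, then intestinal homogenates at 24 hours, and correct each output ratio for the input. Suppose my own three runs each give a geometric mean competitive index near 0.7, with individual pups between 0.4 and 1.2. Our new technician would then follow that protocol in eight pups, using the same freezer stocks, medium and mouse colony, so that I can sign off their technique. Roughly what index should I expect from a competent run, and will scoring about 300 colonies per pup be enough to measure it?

Your own three runs are the best guide, provided nothing that sets the index changes with the operator. A shape mutant can give a different number of colonies per unit of optical density, but you correct for the plated input, so an uneven mixture cancels. Shape defects can also depend on growth phase and medium, which would matter if the technician grew the cells differently. With the same stocks, 16-hour LB cultures and mouse colony, there is no reason to expect a shift. Delivering slightly less of the dose loses both strains alike, and your fairly narrow range argues against a severe bottleneck in the gut.

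At an index of 0.7, 300 colonies will split into about 124 mutant and 176 wild type, giving a sampling error of about 12% on the ratio. Your range of 0.4 to 1.2 suggests a standard deviation near 0.3 in natural log units, or roughly 30%, with counting included. Counting 300 therefore contributes only about a sixth of the variance, and doubling it would barely help. Across eight pups, the geometric mean should have a standard error near 11%.

The inoculum count behaves differently, because its error is shared by every pup and does not average away. If you score 300 colonies there too, it adds about 12%, bringing the combined error to around 16%. That is adequate for checking technique, though it means a competent run can easily return 0.6 or 0.85. These figures are approximate, since I am estimating the spread from a range.

Expect a geometric mean near 0.7, with most competent runs falling between about 0.5 and 1.0. A pup or two above 1 would be unremarkable, and I would not make sign-off depend on the technician showing a statistically significant defect, since an effect this modest can miss by chance. I am fairly confident of that expectation, and 300 colonies per pup is enough. Go ahead with the protocol as written.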